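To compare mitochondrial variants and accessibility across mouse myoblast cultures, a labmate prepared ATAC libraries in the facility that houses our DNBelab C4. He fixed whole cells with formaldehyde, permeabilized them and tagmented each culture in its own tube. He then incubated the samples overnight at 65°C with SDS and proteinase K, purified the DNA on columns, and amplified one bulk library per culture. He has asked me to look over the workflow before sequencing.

He can go ahead. Formaldehyde is a concern when fixed cells enter C4 droplets, where mitochondrial yield suffers, possibly because the polymerase meets DNA still crosslinked to protein. That situation calls for cold methanol. Here, overnight heating and digestion removed the crosslinks, and PCR ran on purified DNA in tubes, so there is no reason to remake the libraries. He should sequence lightly, align with nuclear copies of mitochondrial DNA masked, check mitochondrial coverage and transcription start site enrichment, and choose his final depth as usual.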